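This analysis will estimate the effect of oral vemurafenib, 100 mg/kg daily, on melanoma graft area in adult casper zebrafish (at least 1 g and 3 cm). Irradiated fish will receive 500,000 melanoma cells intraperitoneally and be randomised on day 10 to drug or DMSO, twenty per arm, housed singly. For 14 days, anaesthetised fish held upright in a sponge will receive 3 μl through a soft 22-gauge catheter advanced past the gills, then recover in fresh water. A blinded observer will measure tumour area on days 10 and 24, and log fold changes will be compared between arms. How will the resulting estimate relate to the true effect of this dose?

The measurement responds to the projected area of tumour visible through a nearly transparent fish, usually identified by its pigment. Casper fish lack normal melanophores, so little else gives the same signal. BRAF inhibition can alter pigmentation per cell, which could make a shrinking graft more conspicuous. However, an outline is much less sensitive to this than intensity is, and an established pigmented graft already contrasts strongly with its host. Any distortion should mostly affect faint margins and be small beside two weeks of growth or regression.

Shrinkage could also occur without drug action, since immunity can recover after irradiation and reject the graft. Both arms share that history, along with the anaesthesia, catheter and DMSO, and randomisation follows engraftment. An inactive drug would therefore give similar log fold changes in both arms, even if both regressed. Rejection would have to eliminate much of the control tumour to conceal a real response, which would be evident in the measurements.

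A real effect could also be hidden if the dose never arrived. For a 1 g fish, 100 mg/kg in 3 μl requires about 33 mg/ml, which is achievable in DMSO, with the concentration matched to body weight. The volume is small for a fish this size, and a soft catheter passed beyond the gills delivers it to the gut. Substantial underestimation would require routine regurgitation of much of the dose, whereas occasional small losses are more likely. Incomplete absorption is part of the effect of an oral dose, and single housing prevents excreted drug from reaching tankmates.

The comparison should give an approximately unbiased estimate of this oral regimen's effect on graft area relative to vehicle. For a sensitive BRAF V600E graft, it should show a clearly lower log fold change with vemurafenib, probably including regression.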